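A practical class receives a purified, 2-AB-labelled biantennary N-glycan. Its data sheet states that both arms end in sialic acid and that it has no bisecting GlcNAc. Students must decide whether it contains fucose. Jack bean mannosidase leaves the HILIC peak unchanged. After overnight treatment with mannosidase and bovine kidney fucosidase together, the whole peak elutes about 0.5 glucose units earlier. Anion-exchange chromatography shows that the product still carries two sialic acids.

Question 1. When can this enzyme pair falsely suggest fucose?

It can do so when a glycan ends in GlcNAc. Trace glucosaminidase in the fucosidase may remove that residue, admitting mannosidase. Such peaks require a separate glucosaminidase digest and mass confirmation.

Question 2. Could that happen to this sample?

It could not, because there is no exposed GlcNAc to remove. Both arms remain covered by sialic acid throughout.

Question 3. What should the students conclude?

They should make the usual assignment. The glycan is fucosylated, and its shift fits the removal of one core fucose.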